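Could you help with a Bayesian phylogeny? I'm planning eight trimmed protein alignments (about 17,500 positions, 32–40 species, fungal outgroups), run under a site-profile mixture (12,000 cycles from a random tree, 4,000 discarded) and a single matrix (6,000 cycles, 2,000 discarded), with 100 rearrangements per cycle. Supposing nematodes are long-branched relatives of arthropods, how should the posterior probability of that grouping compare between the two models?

The comparison turns on what each step does to a long nematode branch. The fungal outgroup roots the tree, but it also supplies another long branch with which nematodes can share residues by chance. Trimming removes doubtful alignment and some fast sites, yet leaves many saturated positions that alternate among a few acceptable amino acids. A single matrix treats those positions as having a much wider repertoire, underestimates convergence, and tends to read matches to fungi as shared ancestry. Nematodes are then pulled towards the root, leaving arthropods with deuterostomes. A profile mixture allows for the restricted repertoires and discounts those matches.

The random start and burn-in could also affect the result, since a chain stuck near one topology gives misleading support. However, the mixture receives about 400,000 rearrangement attempts before sampling and 800,000 during it, and the single matrix half as many. That is reasonable for 32–40 species. Mixture profiles can settle slowly, so agreement between independent chains should be checked, but the unequal run lengths do not themselves favour either grouping.

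The mixture also assumes that composition is stable across lineages, so a nematode-specific compositional shift could leave some attraction uncorrected. To erase the contrast, that would have to outweigh both the true signal and the improved treatment of saturation. With 17,500 positions, weakened support in some alignments is more plausible than a general reversal.

The posterior probability of nematodes grouping with arthropods should therefore be higher under the site-profile mixture, probably often above 0.95. Under the single matrix it is likely to be low, and may approach zero while the incorrect basal placement receives strong support. The gap should be widest in alignments with only fast-evolving nematodes and distant fungal outgroups. It should narrow where slower nematodes or closer outgroups break up the long branches, in which case both models may recover the grouping.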